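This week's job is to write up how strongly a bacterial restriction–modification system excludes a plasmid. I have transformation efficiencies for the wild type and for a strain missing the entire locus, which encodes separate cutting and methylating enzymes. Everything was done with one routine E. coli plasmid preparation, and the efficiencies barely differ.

First I need to knock out the endonuclease while leaving methylation intact. Fold restriction is that mutant's efficiency over the wild type's, measured with unprotected plasmid. The existing comparison could mislead me because methyltransferase loss can derepress a methylation-dependent nuclease, replacing the barrier we removed. Since its frequency is unknown, I'll test for this directly. Does the whole-locus mutant accept its own plasmid far better than wild-type-derived plasmid? Does expressing the methyltransferase during competent-cell growth, compared with empty vector, rescue only methylated DNA? Meanwhile, I'll call the system's contribution undetermined.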